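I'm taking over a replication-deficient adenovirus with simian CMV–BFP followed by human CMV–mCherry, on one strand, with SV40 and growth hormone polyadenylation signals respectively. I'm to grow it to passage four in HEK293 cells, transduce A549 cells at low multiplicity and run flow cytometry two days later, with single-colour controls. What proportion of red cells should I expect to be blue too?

Spillover between channels is the obvious worry, but the single-colour controls will deal with it. What stops me answering "all of them" is that one reporter has a version of the same element on each side, both facing forward, throughout four rounds of growth.

Elements placed like that can cross over, leaving a single hybrid and nothing of what lay between. A few well-conserved segments are probably all it takes. For me that means genomes with mCherry and no BFP. At low multiplicity most transduced cells get one genome, so these would show up as red-only cells, which I could easily put down to a weak simian promoter.

I should be ready for double positives to be a small minority. These two promoters can recombine despite roughly 61% identity, and different polyadenylation signals don't stop the upstream gene from nearly vanishing within three passages. There is too little evidence to predict a percentage.

Before booking the cytometer, I'll measure BFP and backbone by digital PCR and divide the virus ratio by the plasmid ratio. That gives the most that can be intact. If it is well below one, I'll rebuild with EF1α in place of simian CMV and test again.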